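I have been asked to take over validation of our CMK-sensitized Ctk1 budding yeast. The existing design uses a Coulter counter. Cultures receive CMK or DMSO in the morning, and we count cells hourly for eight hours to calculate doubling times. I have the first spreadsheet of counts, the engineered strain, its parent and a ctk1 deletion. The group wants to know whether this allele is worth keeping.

Before fitting anything, I need to consider how long the kinase stays off. CMK binds covalently, but inhibition in liquid can start fading within one cell cycle. Perhaps new kinase appears as available drug declines, although that is unproven. Counting cells precisely will not help if most of my eight hours describe recovery. Sparse cells on agar have a large supply of drug and can stay inhibited for days, so I will base the decision on plates.

I will cool molten YPD agar and add 10 mM CMK in DMSO at 1:1,000, giving 10 µM. Control plates get 0.1% DMSO. If the allele is on a plasmid, I will use selective medium.

Next I will equalize the three strains' densities and spot threefold dilutions alongside one another, going far enough to separate colonies. One set goes at 30°C, with daily photographs for two to three days. Another stays longer at 16°C, where losing Ctk1 matters more.

What counts as success? Ctk1 is nonessential, so I expect small colonies resembling the deletion. I will score size and the last growing dilution against each strain's own DMSO spots, since the mutations alone may weaken the kinase. The parent should be unaffected. An unclear result calls for a CMK titration in agar.

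Then I will give log-phase cells 20 µM CMK and blot for Rpb1 serine 2 phosphorylation before dosing, at 15 minutes, and at intervals through 90 minutes. If we still want counts, I will try fresh doses every 20–30 minutes, including for the parent, and confirm inhibition by blot.

Other labs have had mixed outcomes, and the evidence on liquid growth and redosing is only qualitative. I will compare the plates with our counts to see what holds for this allele.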